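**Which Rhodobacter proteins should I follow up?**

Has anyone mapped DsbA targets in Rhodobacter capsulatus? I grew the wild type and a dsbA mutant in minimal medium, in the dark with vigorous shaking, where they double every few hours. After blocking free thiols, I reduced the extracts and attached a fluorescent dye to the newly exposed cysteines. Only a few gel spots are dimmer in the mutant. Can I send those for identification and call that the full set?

**Best answer**

Vigorous shaking combined with slow growth is what stands out. Some DsbA targets can oxidize without the enzyme when oxygen is plentiful, and yours have hours to catch up. Your set may well be incomplete.

Repeat with both strains in brim-full, tightly closed screw-cap tubes, next to an aerated pair. Illuminate the tubes so Rhodobacter can grow photosynthetically, and first confirm that the mutant does. Use a small inoculum and leave harvest tubes unopened. While cells are still growing, uncap and immediately mix 1.8 mL into 200 µL of ice-cold 100% (w/v) TCA. Give it at least 20 minutes on ice before your usual workup.

Reference dye and protein stain to unchanged cytoplasmic spots. Within each condition, shortlist envelope proteins whose dye-to-stain ratio is reproducibly at least 1.5 times higher in the wild type, and examine any that disappear.

I am extrapolating from sparse E. coli evidence, so see whether your existing hits dim further. Photosynthetic growth also changes physiology, so new hits need not require DsbA aerobically.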